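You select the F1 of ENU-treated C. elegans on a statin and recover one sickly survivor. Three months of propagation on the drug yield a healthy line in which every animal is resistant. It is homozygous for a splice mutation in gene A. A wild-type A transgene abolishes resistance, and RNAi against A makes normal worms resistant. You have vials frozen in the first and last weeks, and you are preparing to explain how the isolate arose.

Question 1. What does gene A leave unexplained?

Answer. Rescue and RNAi point to a recessive loss of function, but the founder had only one mutant copy. It may have needed another heterozygous recessive mutation in the same pathway. Once homozygous A provided resistance, a partner with dead or sterile homozygotes could be lost without the line losing its phenotype.

Question 2. What should you sequence, and which calls should you keep?

Answer. Sequence the first week's vial, without backcrossing, and the parent. Above all, keep heterozygous coding and splice changes, including those in essential genes. Accept fractions well below one half and variants absent from the last vial, since a declining partner would look exactly like that.

Question 3. How would you decide between one gene and two?

Answer. Nobody knows how common lost partners are, so first recreate the A allele. If its heterozygotes survive like the founder, A suffices. Otherwise, prioritize partners by mapping and RNAi, then plate many double and single heterozygotes at the original statin dose. Survival confined to the doubles supports two genes.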